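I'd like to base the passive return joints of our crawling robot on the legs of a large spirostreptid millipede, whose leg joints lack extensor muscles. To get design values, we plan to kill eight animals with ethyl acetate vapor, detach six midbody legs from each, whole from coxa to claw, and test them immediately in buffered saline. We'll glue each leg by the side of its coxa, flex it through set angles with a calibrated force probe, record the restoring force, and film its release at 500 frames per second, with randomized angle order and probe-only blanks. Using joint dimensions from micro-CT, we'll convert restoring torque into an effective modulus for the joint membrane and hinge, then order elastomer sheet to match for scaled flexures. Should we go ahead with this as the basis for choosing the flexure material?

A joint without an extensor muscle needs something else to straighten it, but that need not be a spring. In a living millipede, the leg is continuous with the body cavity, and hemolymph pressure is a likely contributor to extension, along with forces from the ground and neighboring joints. Taking the leg off removes the trunk and the ground from that list, but where does the fluid inside go when you bend it? With every segment intact, it has to leave through the base of the coxa. If that passage is tight, flexion itself could raise the pressure enough to drive the leg straight again. A detached leg could therefore look like an excellent spring while its joints have almost no elastic return of their own. All 48 legs would share that effect, and probe-only blanks would not expose it.

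I would not convert whole-leg torque into a modulus until you have given the fluid an easy way out. Use the first animal to film intact legs, cut off their coxae and repeat the same bends, then isolate individual joints with both ends open to the saline. A sharp loss of speed would point to hydraulics, leaving no reason to match an elastomer to the whole-leg values. If the open joints extend quickly and fully, measure their torque and base the flexures on that.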